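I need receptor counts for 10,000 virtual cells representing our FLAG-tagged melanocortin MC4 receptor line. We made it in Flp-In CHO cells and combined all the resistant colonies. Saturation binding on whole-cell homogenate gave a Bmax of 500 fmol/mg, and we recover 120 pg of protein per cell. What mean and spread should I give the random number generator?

The mean is M = 0.602 × 500 × 120, about 36,000. The spread is still unknown. A shared integration site suggests a tight bell curve, yet some receptors give pools containing both blank and extremely bright cells. There is too little evidence to quote a typical width.

1. Measure the shape. Stain permeabilised cells for FLAG, because homogenate binding includes internal receptor. Identify cells by their nuclei so that unstained ones count, and define negatives using parental CHO cells.
2. Draw 10,000 background-corrected intensities with replacement and rescale them to average M.
3. Until you have images, build several populations. Set 0%, 25% or 50% of cells to zero, giving the others means m of 36,000, 48,000 or 72,000. Draw those lognormally with σ² = ln(1 + CV²) and μ = ln(m) − σ²/2, trying coefficients of variation (CVs) from 0.35 to 1.5. Repeat with small counts replacing the zeros.
4. Verify the simulated mean, negative fraction and upper tail.

These populations are stress tests. If your conclusions differ among them, the staining is essential.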